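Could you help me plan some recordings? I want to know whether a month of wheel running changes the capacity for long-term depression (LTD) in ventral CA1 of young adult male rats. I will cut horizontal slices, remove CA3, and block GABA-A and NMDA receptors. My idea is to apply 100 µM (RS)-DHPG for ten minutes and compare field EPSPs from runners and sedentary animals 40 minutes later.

Replace your single concentration with a series reaching 1 mM. In each group, give separate slices no drug or 10, 30, 100, 300 or 1,000 µM DHPG. Your preparation has an EC50 near 70 µM, and 100 µM produces only around half the available LTD. If runners differed at that concentration, you could not tell whether exercise had changed their capacity or their sensitivity to the drug.

Cut both groups at the same dorsoventral level. Dissolve the DHPG freshly in saline, about 3.7 mg in 20 ml for 1 mM, and check the pH. Plot field EPSP slope against fibre volley amplitude before treatment and at your 40-minute point, and take the percentage fall in gradient as LTD.

At 1 mM, make sure that volleys hold steady and that mGlu1 and mGlu5 antagonists together prevent the depression. Should either check fail, retest at 300 µM. Once your two highest concentrations agree, fit a variable-slope curve for each group. Compare the maxima to answer your capacity question, and report the EC50s separately as sensitivity.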